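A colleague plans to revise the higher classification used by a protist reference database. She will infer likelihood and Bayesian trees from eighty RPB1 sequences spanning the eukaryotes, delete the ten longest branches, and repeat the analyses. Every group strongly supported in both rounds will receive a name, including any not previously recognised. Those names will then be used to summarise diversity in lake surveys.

The naming rule needs changing. In deep RPB1 trees, some of the slowest sequences can form an unexpected clade that meets all her conditions. Naming it could build a similarity of rates into every survey that uses the database.

The essential addition is independent evidence. For each unexpected group, she should analyse other genes in which the members are not unusually slow, and look for shared derived indels or intron positions. Markers within RPB1 cannot rule out lateral transfer, and finding no markers weighs only lightly against a group.

She can also check whether the grouping follows rate.

1. Keep the sequence with the shortest branch from each lineage.
2. For every sequence, count its unique substitutions at columns that are otherwise invariant. Include just one suspect member at a time, because relatives hide each other's changes.
3. Rank the counts, treating close values as ties.
4. If all members are among the slowest, distrust the support values. If they are not, slowness is a less likely explanation, but outside evidence is still required.

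Neither outcome reveals why the group forms, and following rate does not make it false. Animals and fungi, an accepted pair, can come together as the faster lineages in a slow set.

An optional second ranking is workable, though it has not been shown to do better. Generate 100 random sequences of average amino acid composition. Add them singly, recording where each attaches under parsimony with 20 random addition orders. Remove real sequences that attract 5% or more, and repeat on three successively smaller sets. Those attracting the fewest appear least diverged, though relatives mask one another here as well.

She should keep established groups, and name new ones that evidence beyond RPB1 corroborates, however slow their members. All other new groups should be recorded as unresolved by this gene, with their lineages tallied separately in the surveys.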